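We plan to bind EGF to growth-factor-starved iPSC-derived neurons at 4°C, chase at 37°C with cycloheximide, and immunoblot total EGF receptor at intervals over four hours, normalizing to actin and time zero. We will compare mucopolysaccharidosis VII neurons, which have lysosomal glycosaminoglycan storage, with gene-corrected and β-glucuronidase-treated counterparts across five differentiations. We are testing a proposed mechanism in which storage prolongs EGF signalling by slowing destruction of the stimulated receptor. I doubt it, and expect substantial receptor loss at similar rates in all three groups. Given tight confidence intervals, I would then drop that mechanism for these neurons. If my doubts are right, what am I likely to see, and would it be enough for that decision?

If storage leaves destruction unaffected, you should see the full-length receptor band fade along similar curves in all three groups, probably towards a plateau, since receptors that were inside the cell or unoccupied during cold binding escape that pulse. The question is whether you could see the same thing with the mechanism operating.

Replacement synthesis could distort the curves, but cycloheximide blocks it. Neither that treatment nor brief chilling should erase the contrast between groups, since accumulated glycosaminoglycan will not clear within hours without the missing enzyme. Normalizing to time zero handles different starting amounts, and unequal surface fractions should show up as different plateaus, which your time course can distinguish from different rates.

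Could the blot miss receptor stranded in storage-laden compartments? Intact receptor there remains in a total lysate, so stalled delivery or proteolysis would keep the band strong. Fragments might linger after the band disappears, but receptor cleaved inside a lysosome is already cut off from its cytosolic signalling partners. Band loss is therefore a suitable measure of the destruction that matters here.

Three flat curves would be uninformative, since you might never have engaged the receptor, but your decision requires substantial loss. That leaves the question of what caused the loss. Total receptor also falls through unstimulated turnover during cycloheximide treatment, and nothing you describe establishes that rate, or the fraction reached by EGF, in these neurons. If only a small fraction is stimulated, similar background turnover could conceal its slower destruction. A matched chase without EGF settles this with a few extra lanes.

Given EGF-dependent loss, five differentiations and two independent forms of correction make a persuasive negative, provided your intervals exclude a slowing large enough to matter. Signalling could still be prolonged by another route, such as slower dephosphorylation, but you need not exclude that to reject an explanation that requires slower destruction.

Run the experiment with that cycloheximide-only comparison in each group. If the loss is substantial, largely EGF-dependent and tightly matched in rate and extent, you can drop the mechanism for these neurons under these conditions.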